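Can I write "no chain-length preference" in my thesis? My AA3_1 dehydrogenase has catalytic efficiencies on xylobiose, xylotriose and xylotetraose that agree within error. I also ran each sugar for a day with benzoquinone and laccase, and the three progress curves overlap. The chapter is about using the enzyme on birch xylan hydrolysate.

Not yet, because your sugars have never had to compete. An enzyme can convert them similarly in separate tubes and still take the longer ones first when they share a tube. This is known from just one enzyme, largely through semi-quantitative data, and the cause is unsettled, so test yours.

Combine the three at 5 mM each under your intended conversion conditions. Triple both enzymes relative to the 5 mM single-sugar controls, and run everything in triplicate. Sample several times while plenty of substrate remains, because a finished reaction hides the order of consumption.

Measure all three sugars and all three acids by hydrophilic interaction chromatography, each against its own calibration. Sugar plus acid should hold steady for every length. Otherwise, a contaminating xylanase could be creating the apparent preference.

From the converted fractions f, calculate ln(1 − f_long)/ln(1 − f_short) and compare it with your efficiency ratio, including both uncertainties.

Meanwhile, write: "Individual efficiencies were similar, although longer chains may be consumed first in mixtures."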